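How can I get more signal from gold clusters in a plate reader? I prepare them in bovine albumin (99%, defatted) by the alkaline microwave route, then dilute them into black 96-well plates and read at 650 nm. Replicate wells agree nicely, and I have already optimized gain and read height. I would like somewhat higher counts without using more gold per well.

Reader settings cannot improve quantum yield, but the fatty acids removed from your albumin can. Give freshly made clusters six moles of palmitic acid per mole of protein, or 23 µg per milligram, from an ethanol stock. This works even though the clusters have already formed, typically brightening them by about a quarter. It hasn't been widely tested, so plate 0, 1, 2 and 6 equivalents from one batch, equalize the ethanol, and read them together. For a smaller improvement without supplementing, reorder equally pure albumin that has not been defatted.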